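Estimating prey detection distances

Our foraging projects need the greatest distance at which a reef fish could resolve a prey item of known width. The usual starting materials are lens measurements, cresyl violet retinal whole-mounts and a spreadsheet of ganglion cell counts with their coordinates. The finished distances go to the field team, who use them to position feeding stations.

Do not simply convert the spreadsheet's largest count. Residual vitreous can suppress staining along the central meridian, breaking up a streak and lowering its peak two- to threefold while the periphery looks normal. Distances would then be roughly 30 to 40 percent too short. That magnitude rests on limited evidence, so judge each slide directly.

1. **Compare meridian and peripheral staining before using any count.** Sparse but strongly stained cells indicate true low density. Pale regions are gaps in the data, however closely they were sampled.
2. **Replace any retina that is pale over the expected streak or peak.** An undercounted peak cannot set a maximum distance. Keep spares, as replacements may also fail.
3. Clean off the vitreous without scraping the cells, revisit the centre and meridian, and log remnants, because gel can persist there. Mount ganglion side up, dry in formalin vapour overnight, stain, and repeat step 1.
4. Count around 200 sites, targeting a coefficient of error below 0.1. Recount the densest region at half the grid size, so that a narrow maximum is not skipped.
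5. Include displaced amacrine cells when they cannot be told apart, and state this. Blanket corrections tend to remove too much at the peak.
6. Convert peak density D, in cells/mm², to acuity using √D/(2a) cycles/degree. Here a = arctan(1/f) in degrees, and f is 2.55 times the lens radius in millimetres.
7. Consult cone topography, size-matched relatives and behavioural thresholds, since disagreement can expose missed cells. Accept separate peaks that recur in clean, evenly stained material.
8. For prey of width w, calculate distance as w/[2 tan(θ/2)], with θ = 1/acuity in degrees. State that this assumes the prey spans one cycle, and that contrast and water clarity also affect detection.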